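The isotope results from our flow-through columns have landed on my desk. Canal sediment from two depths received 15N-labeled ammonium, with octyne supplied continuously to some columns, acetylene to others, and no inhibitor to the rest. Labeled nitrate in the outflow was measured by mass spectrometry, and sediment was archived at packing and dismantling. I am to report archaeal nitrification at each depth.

The label tells me the nitrate came from ammonium, but it cannot identify the organism. Bacteria can withstand replenished octyne in sediment, so I shouldn't assume continuous delivery stopped them. Having no evidence for columns, I'll test the archived material for bacterial amoA growth under octyne. If that accompanies labeled nitrate production, I'll estimate the unsuppressed bacterial fraction at each depth, fitting counts and outflow from all treatments with a growth model that includes flow. Until then, these rates are only octyne-resistant, and any depth difference could reflect uneven inhibition.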